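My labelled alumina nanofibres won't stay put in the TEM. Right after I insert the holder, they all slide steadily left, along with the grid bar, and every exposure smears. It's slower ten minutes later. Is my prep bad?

Your prep is probably fine. Because the grid bar moves with the fibres, the whole grid is moving, and a steady slide that slows after insertion is typical of thermal drift as the holder reaches the temperature of the stage and its seal settles.

Give it 20 to 30 minutes after insertion, and use that time to find good areas at low magnification. Fill the cold trap well beforehand, keep the holder in the microscope room, and avoid warming the rod with your hands. After each large stage move or tilt, wait another 30 to 60 seconds, then use image shift for final centring.

To check whether it has settled, take two images a minute apart and measure the displacement. You want the movement during an exposure to be about a pixel or less. For example, 6 nm per minute gives only 0.1 nm of blur in one second.

If it is still sliding after 30 to 40 minutes, take the holder out and check that the grid lies flat and is firmly clamped. Look for lint on the O-ring too. If reseating doesn't help, load a standard test grid. Should that also keep drifting, ask the facility manager to check the holder, stage and cooling water. Alumina can charge, but you would recognise that as fibres twitching or moving relative to the bar when you concentrate the beam, and a few nanometres of carbon usually cures it.

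When you can't afford to wait, record 10 to 20 frames of 0.1 to 0.2 seconds each, then align and sum them in the camera software or Fiji. Steady drift corrects very well this way.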